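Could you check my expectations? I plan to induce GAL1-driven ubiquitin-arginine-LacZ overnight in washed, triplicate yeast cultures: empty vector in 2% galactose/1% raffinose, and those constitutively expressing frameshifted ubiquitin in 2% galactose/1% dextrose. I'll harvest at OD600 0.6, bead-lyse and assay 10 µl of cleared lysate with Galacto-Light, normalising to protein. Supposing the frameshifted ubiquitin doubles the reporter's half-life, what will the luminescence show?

The signal begins with transcription from GAL1. After translation, ubiquitin is cleaved off, exposing an N-terminal arginine that marks β-galactosidase for rapid destruction. With a half-life of minutes, the enzyme reaches a steady level proportional to its synthesis rate multiplied by its half-life. Doubling the half-life would therefore double the signal, provided that synthesis is equal in both cultures.

The media break that condition. Raffinose permits full galactose induction in the control, whereas dextrose is glucose, which represses GAL1 even when galactose is present. A mere twofold fall in synthesis would erase the stabilisation, and 1% glucose is likely to cause a fall of roughly a hundredfold or more. Overnight growth could relieve repression if the glucose ran out, but a culture that has only reached OD600 0.6 will have used a small part of the 10 g/l supplied. Washing beforehand does not help, because the glucose is in the induction medium itself.

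Frameshifted ubiquitin might also alter reporter synthesis through stress or slower growth, but any such effect should be small beside glucose repression. Further downstream, losses during bead lysis and clearing should be similar in both sets. Normalising to protein corrects for the amount of extract, but cannot compensate for reporter that was never made.

The frameshifted-ubiquitin cultures will therefore give far less luminescence than the empty-vector controls, roughly a few percent or less and possibly near background, despite the doubled half-life. Both strains should instead be pregrown in raffinose and induced in 2% galactose/1% raffinose, where about a twofold increase is the reasonable expectation. A parallel stable ubiquitin-methionine-LacZ reporter would check for differences in synthesis, and a cycloheximide chase would test the half-life directly.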